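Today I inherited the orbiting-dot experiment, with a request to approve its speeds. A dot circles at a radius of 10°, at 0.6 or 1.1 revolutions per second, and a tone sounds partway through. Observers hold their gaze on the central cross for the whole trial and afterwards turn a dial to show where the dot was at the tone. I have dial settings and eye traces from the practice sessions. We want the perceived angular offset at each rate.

Would these speeds distort the response? They would if saccade endpoints were the measure, because saccades to a circling target fall short well before attention loses it. I would then hold linear speed near 20°/s to keep amplitudes around 85% of the radius.

Our observers keep fixating and answer with a dial, so that ceiling does not apply. Both rates are below the attentional limit of roughly 2 rev/s, and I'll approve them. I'll confirm fixation from the traces as usual, then calculate each observer's circular mean dial error at each rate.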